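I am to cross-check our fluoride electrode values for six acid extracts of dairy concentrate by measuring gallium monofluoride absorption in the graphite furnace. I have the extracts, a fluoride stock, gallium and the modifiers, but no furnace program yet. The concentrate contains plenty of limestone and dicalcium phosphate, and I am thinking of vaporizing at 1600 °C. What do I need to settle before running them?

Temperature matters most. Going from 1300 °C to 1600 °C would give me no extra sensitivity and more interference. In simple 0.1 mg/L fluoride solutions, 200 mg/L calcium is harmless at the cooler setting but costs about a fifth of the recovery at the hotter one, where phosphate's upward bias also grows. I could end up blaming the electrode unfairly.

Running cooler is only a partial fix, so I'll dilute toward 0.1 mg/L fluoride and use standard addition for the remaining sensitivity changes. I'm setting vaporization to 1300 °C.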